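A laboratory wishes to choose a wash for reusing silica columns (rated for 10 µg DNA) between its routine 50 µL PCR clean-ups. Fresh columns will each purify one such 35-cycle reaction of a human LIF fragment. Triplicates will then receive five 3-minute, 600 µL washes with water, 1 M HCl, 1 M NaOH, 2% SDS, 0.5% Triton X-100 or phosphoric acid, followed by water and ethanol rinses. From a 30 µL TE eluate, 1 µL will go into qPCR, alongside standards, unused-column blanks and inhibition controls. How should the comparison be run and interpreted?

Run the comparison as planned, and choose the wash that consistently leaves the least amplifiable LIF DNA, ideally at the level of unused-column blanks, while preserving column performance.

Load equal aliquots of pooled PCR product, fix the phosphoric acid concentration, and keep contact times and rinses identical. A 50 µL PCR yields roughly 1–3 µg, well below the column's capacity. Underloading would matter if these columns were destined for much heavier loads, but they will be reused for the same kind of clean-up, so this is the appropriate challenge.

Convert Cq values to copies using the standards, multiply by 30 for the whole eluate, and report each treatment's log reduction relative to water washing, showing all three columns. Accept a low signal only when the inhibition control amplifies normally, because residual SDS, acid or alkali can mimic DNA removal. Report undetected samples as below the detection limit.

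Finally, purify a fresh PCR on the best-cleaned columns and compare recovery with new ones, since NaOH in particular can attack silica. Among equally effective washes, take the safest and cheapest.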